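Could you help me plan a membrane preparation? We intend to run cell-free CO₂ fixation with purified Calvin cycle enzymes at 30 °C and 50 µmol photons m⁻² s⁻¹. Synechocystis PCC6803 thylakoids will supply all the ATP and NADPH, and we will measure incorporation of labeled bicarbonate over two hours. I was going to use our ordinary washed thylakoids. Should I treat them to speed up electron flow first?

Use your ordinary preparation. The treatment you might consider is stripping F1 with 10 mM EDTA, which suits reactions that need only NADPH. In Synechocystis at your light level, it adds about a third to the rate and leaves the membranes short of phycobilisomes, so those antennae have to be restored to get the full benefit.

Your thylakoids, however, are also the only source of ATP. The Calvin cycle consumes three ATP for every two NADPH, and F1 is the part of ATP synthase that makes it. Removing F1 would starve fixation however quickly NADPH formed. An uncoupler such as FCCP would do the same by collapsing the proton gradient.

Isolate and wash the membranes as usual in buffer containing magnesium, and hold them cold and dark. Combine them with the cycle enzymes and substrates, ADP, phosphate, NADP⁺, ferredoxin and ferredoxin-NADP⁺ reductase. Use 10 µM ferredoxin, since 20 µM or more inhibits NADPH production. Then add the labeled bicarbonate, switch on the light and run your time course with F1 in place.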